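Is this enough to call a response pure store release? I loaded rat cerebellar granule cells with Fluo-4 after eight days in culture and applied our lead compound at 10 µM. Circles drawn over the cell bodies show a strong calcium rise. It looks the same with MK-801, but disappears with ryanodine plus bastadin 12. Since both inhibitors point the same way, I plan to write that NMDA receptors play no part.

Your circles cover only cell bodies. Stores can dominate there while substantial NMDA receptor influx goes unseen, probably in neurites, so both inhibitor results share one blind spot.

Draw separate masks for somata, neurites and all cellular area, and check that each detects NMDA responses. Compare background-subtracted (F − F₀)/F₀, using each mask's baseline, at several concentrations with each blocker, both and neither. Because the neurite location is only inferred, check any negative with ten-minute ⁴⁵Ca uptake, subtracting vehicle and blocker-only controls. Evoked uptake that MK-801 prevents implicates NMDA receptors. For now, claim only that the somatic rise depends on stores.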